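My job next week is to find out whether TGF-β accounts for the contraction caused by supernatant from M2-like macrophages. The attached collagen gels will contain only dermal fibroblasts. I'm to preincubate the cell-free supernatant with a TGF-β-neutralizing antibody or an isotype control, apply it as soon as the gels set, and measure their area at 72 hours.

Could treating at the start mislead me? It does when monocytes share an attached gel with fibroblasts and the drug is tofacitinib, since 1 µM strongly inhibits contraction if added at 24 hours but not at setup.

My gels have no monocytes, though, and the antibody is meant to neutralize a ligand already in the supernatant. It needs to bind before the fibroblasts encounter that ligand, so waiting would just let signaling begin. I'll preincubate, apply everything at the start, and compare with the isotype and plain-medium controls as planned.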